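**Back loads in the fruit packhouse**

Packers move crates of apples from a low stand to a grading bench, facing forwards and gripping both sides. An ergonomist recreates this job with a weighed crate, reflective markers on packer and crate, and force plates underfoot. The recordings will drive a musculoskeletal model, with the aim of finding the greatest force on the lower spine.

It is tempting to assign each hand F = −(m/2)(a − g), using crate mass m, acceleration a and the gravity vector g. However, stand and bench share the weight during pickup and placement. Ignoring their support tends to inflate spinal peaks by as much as a quarter and draw them towards those events.

When the maximum matters, measure hand loads with six-axis handle sensors, synchronised with the plates. Convert forces, moments and application points to laboratory coordinates using the crate markers, and apply them throughout in place of the crate's mass.

Without sensors, delimit handling from crate height and divide it into quarters. Extract the first-quarter and last-quarter peaks separately, and label both provisional. Then examine the vertical pelvis residual, the artificial force balancing the model. Its peak and root-mean-square should each stay under 5% of the matching measure of net external force. The peak is the more telling test, since whole-phase averages dilute brief errors. Mid-phase loads are more dependable but cannot replace the maximum.

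Published findings are mixed, so confirm the effect with instrumented lifts of your own crates.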